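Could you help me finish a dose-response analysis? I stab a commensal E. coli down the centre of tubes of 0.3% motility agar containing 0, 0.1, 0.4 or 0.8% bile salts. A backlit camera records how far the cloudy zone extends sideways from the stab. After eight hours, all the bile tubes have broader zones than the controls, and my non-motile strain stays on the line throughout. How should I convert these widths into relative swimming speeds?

Those widths cannot give you swimming speeds. Bile salts can soften 0.3% agar even at your lowest dose, in a tube just as in a dish. Swimmers may then advance more easily while non-motile cells still stay put. Support for this is only qualitative, and there is no correction factor.

1. Get speeds from videos of cells grown and kept in broth at each dose. Divide track length by duration and count the proportion swimming. Base your conclusion mainly on this.
2. For each dose, prepare sterile tubes with 0.30, 0.35, 0.40 and 0.45% agar. At incubation temperature, compare how far identical beads sink in a fixed time, and select the closest match to your control.
3. Inoculate fresh tubes at matched and adjacent concentrations, with and without bile. Plot widening rate against firmness. A shared curve means softening could account for your result.
4. Stab freshly washed, bile-grown and untreated mid-log cells into bile-free tubes, and read them early. The gels are now identical, but recovery could erase a real response.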